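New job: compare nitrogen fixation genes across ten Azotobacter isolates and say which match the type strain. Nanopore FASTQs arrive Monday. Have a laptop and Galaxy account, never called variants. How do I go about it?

I would assemble each genome and compare the genes directly. That is easier than variant calling, copes better with divergent isolates, and can all be done in Galaxy.

Before Monday, download the genome and annotation of the right species' type strain from NCBI, checking that it is marked as type material (the familiar A. vinelandii DJ is a laboratory strain). Extract nifH, nifD, nifK, nifE, nifN, nifB, nifA and nifL, plus the vnf and anf genes for the alternative nitrogenases where present. Agree whether "match" means identical DNA, identical proteins or the same gene set. Also ask which flow cell and basecalling model were used, hoping for R10.4.1 and super accuracy.

Take one isolate through first. Concatenate its FASTQs and run NanoPlot. The genome is about 5 Mb, so you want at least 200 Mb of reads for 40x. Use Filtlong to drop reads under 1 kb and cap the total at 500 Mb, assemble with Flye in nano-hq mode, polish with Medaka using the matching model, and annotate with Bakta. Look for over 95% completeness and under 5% contamination in CheckM. Run FastANI against the type strain, where about 95% or more indicates the same species. Then extract a workflow from your history and run the other nine as a collection.

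Search each assembly for your reference genes with BLAST, and align the hits with MAFFT as both DNA and protein. Check neighbouring genes, because nifH and vnfH are similar enough to confuse. Report presence, percentage identity, length covered and amino acid changes for each gene and isolate.

Before believing a frameshift or missing gene, map the reads to the type strain with minimap2 and look in IGV. Real differences usually appear in nearly all reads on both strands, whereas errors often sit in runs of one base or on one strand. Mapping, followed by Clair3, is also your fallback if an isolate assembles poorly. In that case, check similar gene copies in IGV before treating no calls as a match. If they also differ from the type strain at many positions, reads can occasionally map to the wrong copy and hide real differences despite normal depth. Where bases are mixed, use only reads extending into unique neighbouring genes, or report the gene as unresolved. Confirm by Sanger sequencing any single difference that decides a verdict.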